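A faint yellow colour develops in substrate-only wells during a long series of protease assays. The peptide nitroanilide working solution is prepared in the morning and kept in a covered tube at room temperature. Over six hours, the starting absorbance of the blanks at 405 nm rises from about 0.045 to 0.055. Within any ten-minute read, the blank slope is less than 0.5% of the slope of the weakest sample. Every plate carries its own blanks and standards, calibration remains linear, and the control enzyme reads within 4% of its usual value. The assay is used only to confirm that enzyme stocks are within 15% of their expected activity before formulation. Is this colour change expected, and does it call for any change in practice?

Yes, this is expected, and you do not need to change anything. Peptide nitroanilides hydrolyse slowly in water, particularly at the mildly alkaline pH of many protease buffers, releasing a little yellow p-nitroaniline.

A rise of 0.010 corresponds to only about 1–2 µM of product at ordinary plate path lengths. With substrate typically at hundreds of micromolar or more, that is a negligible loss. The higher starting absorbance does not affect a slope, and the blank rate, at under 0.5% of your weakest sample, is tiny beside a 15% acceptance limit even before you subtract it. Your linear calibration and control within 4% confirm that the assay is doing its job.

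Carry on making the solution each morning, keeping it covered and running blanks and standards on each plate. There is no need to chill it or to repeat any of the measurements.

A fresh tube would be warranted only if the colour deepened suddenly, the blank slope climbed to a few percent of your weakest sample, or the control left its usual range. Sudden yellowing usually means that a trace of enzyme has been carried in on a pipette tip.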